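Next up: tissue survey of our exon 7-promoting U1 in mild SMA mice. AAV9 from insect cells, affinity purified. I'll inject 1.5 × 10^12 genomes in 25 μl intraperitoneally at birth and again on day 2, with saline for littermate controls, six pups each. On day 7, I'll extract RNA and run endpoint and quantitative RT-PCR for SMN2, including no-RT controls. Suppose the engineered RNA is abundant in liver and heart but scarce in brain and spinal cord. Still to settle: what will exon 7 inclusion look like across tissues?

The engineered U1 acts on SMN2 pre-mRNA inside the cells that express it, so correction should follow its distribution. Five to seven days is enough for existing SMN2 messages to turn over, and I am already supposing that expression is abundant in liver and heart.

I do wonder whether the vector load or extra U1 could change splicing regardless of targeting, since saline controls for neither. My total of 3 × 10^12 genomes is large, roughly 2 × 10^15 per kilogram in a newborn, and any nonspecific effect would also be strongest in the best-transduced tissues. To mimic correction, though, it would have to raise inclusion by tens of percentage points. Ordinary U1 is already extremely abundant and recognizes this weak splice site poorly, so adding more should do little. Cellular stress tends, if anything, to increase exon 7 skipping. Neither is a likely source of a large gain, although a vector carrying non-targeting U1 would be needed to formally demonstrate sequence specificity.

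I also have to allow for bulk RNA averaging transduced and untransduced cells. This will cap the apparent correction and could conceal a strong effect in a small population such as motor neurons. It limits what I can say about those cells, but it won't reverse the ranking of whole tissues.

I expect clearly increased exon 7 inclusion in liver and heart, with a stronger full-length band, a weaker skipped band and a higher ratio of full-length to total SMN2 by quantitative PCR. Brain and spinal cord should show little or no change, and the saline littermates should show predominantly skipped transcripts. Because baseline inclusion varies between organs, I'll compare each tissue with its own saline counterpart. A flat result in the nervous system would reflect the scarcity of the engineered RNA there.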